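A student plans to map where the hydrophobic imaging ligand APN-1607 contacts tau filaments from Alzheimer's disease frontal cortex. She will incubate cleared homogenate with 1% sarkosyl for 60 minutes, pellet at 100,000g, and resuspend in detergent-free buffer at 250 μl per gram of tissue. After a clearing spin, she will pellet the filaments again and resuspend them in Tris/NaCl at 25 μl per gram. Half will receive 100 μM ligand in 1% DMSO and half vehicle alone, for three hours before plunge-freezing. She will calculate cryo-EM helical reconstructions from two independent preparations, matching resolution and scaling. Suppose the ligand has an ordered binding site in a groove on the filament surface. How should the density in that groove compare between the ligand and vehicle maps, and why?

If this comparison misled you despite good controls, the likeliest culprit would be the sarkosyl, because both halves share it. Leftover detergent could occupy the groove or hold the hydrophobic ligand in micelles, leaving two similar maps in both preparations.

However, 1% sarkosyl is about 34 mM, and you follow it with two detergent-free resuspensions. If each dilutes the carryover roughly ten- to twentyfold, about 0.1–0.3 mM remains, far below the 10–15 mM or so needed for micelles. Some may cling to the pellet, but to exclude the ligand it would have to compete about as well as a high-affinity imaging compound supplied at 100 μM. That is unlikely for a flexible detergent, even if some ligand precipitates.

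You should therefore see extra density in the groove of the ligand map that is absent or much weaker with vehicle, in both preparations. Ligand bound at a repeating position reinforces on averaging, whereas free ligand contributes only background, and native cofactor densities should appear in both maps. If the molecule lies along the filament, spanning several 4.7 Å rungs, helical averaging will smear it into a rod, so expect to identify the neighbouring residues more confidently than the pose.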